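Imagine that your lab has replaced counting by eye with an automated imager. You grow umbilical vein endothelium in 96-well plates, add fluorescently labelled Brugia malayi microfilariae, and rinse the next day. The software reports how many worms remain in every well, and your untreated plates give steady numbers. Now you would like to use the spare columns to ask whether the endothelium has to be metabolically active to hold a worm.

Many of you would fill those columns with fixed cells. But aldehydes can multiply attachment by ten or more, apparently by changing the surface, and the camera will faithfully count that artefact. Not every lab sees this, so check it in a separate fixed column, using few enough worms to resolve individually.

To answer your actual question, leave the cells unfixed. Find the lowest sodium azide dose that shuts them down without opening gaps, apply it for two hours at 37°C, and wash five times in warm PBS. Put live cells and coating-only wells alongside, all in identical serum.

Now, what if the cells wake up? You would be comparing live with live. So measure metabolism and coverage after washing and again at 24 hours, and make sure the worms still move normally.

Take one log ratio of azide to live counts per independent experiment, build a 90% t interval around the mean, and exponentiate. Expect a ratio near one, but call metabolism unnecessary only if the whole interval fits limits you chose beforehand.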